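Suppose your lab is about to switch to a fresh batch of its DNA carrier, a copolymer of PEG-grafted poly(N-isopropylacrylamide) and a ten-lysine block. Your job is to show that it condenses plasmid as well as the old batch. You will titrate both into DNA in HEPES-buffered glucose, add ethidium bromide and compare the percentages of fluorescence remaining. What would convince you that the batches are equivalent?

Before you overlay those curves, leave out the DNA. Preparations of this copolymer can reduce ethidium's fluorescence by something like a quarter all by themselves. Subtract only dye, and you may credit a batch with condensation that it never achieved.

So put each batch, at each working concentration, into dye. On that same plate, include dye alone and free DNA with dye. Is the polymer's shift trivial beside both the net DNA signal and the residual you are comparing? Then keep the ordinary blank. If not, subtract from each polyplex its own batch's blank at that concentration, and divide by free DNA minus dye alone. This is a usable correction, though its superiority remains unproven.

Now, why does the dye get dimmer? Most likely the polymer itself quenches it. We know that the preparation is responsible, but adsorption, an optical effect or an impurity could also explain it, and you would prepare the same blanks in each case.

Accept the new batch if the appropriately blanked curves agree and a gel shows free plasmid vanishing over a similar range for both.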